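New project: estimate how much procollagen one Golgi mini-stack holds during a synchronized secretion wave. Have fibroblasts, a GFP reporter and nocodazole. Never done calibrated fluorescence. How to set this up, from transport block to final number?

Hold procollagen in the ER at 40 °C for three hours without ascorbate, with 33 μM nocodazole throughout (prechill on ice to help dispersal). Release at 32 °C with 50 μg/ml ascorbate and cycloheximide, keeping nocodazole present. Fix every five minutes for 30 minutes and stain for GM130.

Take unsaturated confocal z-stacks of cells and identically treated GFP nanocages of known copy number, using the same settings. Sum each isolated spot's signal, subtract local background and divide by the signal per GFP. Spots can be paired mini-stacks, inflating the average. This is uncertain in fibroblasts, so check for GM130 spots of double length and brightness, count those as two and divide total GFP by total stacks. Subtract the time-zero value, since ER exit sites sit alongside.

Divide peak GFP counts by the tagged fraction of that chain, measured by blot, then by its copies per trimer (two for type I α1). Repeat three times, first checking that your GFP isn't on a propeptide cleaved early.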